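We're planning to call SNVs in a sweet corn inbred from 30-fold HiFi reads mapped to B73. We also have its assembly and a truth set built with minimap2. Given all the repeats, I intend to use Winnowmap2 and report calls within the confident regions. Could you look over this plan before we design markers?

A repeat-aware aligner plus a mask is the usual choice, but maize reads lacking a one-to-one B73 counterpart still enter confident regions and produce false SNVs. Winnowmap2 also trails minimap2 in plant small-variant F1 on truth built like yours, despite matching it in diploid humans.

Start with minimap2. Simulate HiFi reads from your assembly, then select those with most of their bases originating in one-to-one regions. Map the complete and selected sets genome-wide, call variants, and score one chromosome. If selection restores precision, conclude that misplaced reads are creating false markers.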